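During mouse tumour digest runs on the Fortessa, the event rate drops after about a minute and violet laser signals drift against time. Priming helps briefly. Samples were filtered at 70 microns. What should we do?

This sounds like a partial clog, which disturbs the flow and shifts laser timing. Tumour digests readily reaggregate after filtering.

1. Run FACSClean for ten minutes on high, then water for ten.
2. Run beads for five minutes, plotting violet against time. Stable beads implicate your samples.
3. Include DNase I at about 100 µg/ml in the digest, then wash into buffer with 2 mM EDTA.
4. Refilter at 35 to 40 µm immediately before loading, dilute to under 5,000 events per second, and run water between tumours.

If beads also drift, check for cracked tubes, a worn Bal seal, air in the sheath filter or a leaking tank lid, then call the engineer. If only tumours keep failing, use Percoll or CD45 enrichment. For existing files, analyse only the stable time window.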